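Dear student,

A volunteer's first attempts with an unfamiliar cursor all miss in the same direction. Fit those learning trials together with the later, settled ones, and they dominate the calculation, making the person seem to correct errors more weakly than they do.

Similarly, trypanosome parasites fed heavy-carbon acetate show no detectable enrichment in their total fatty acids, although they are making them. The new molecules are probably lost among plentiful unlabelled ones. In each case, a figure for a mixture understates what one part is doing. Now to your plan.

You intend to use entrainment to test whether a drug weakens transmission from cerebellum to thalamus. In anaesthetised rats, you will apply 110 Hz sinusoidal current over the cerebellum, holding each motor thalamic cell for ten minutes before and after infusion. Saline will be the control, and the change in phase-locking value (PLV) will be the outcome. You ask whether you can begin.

Your mixture is the set of spike phases within one cell. It is less forgiving than the fatty acid pool, because its parts can erase each other. At frequencies as effective as yours, thalamic cells often fire at two phases half a cycle apart, leaving PLV near zero at baseline if the peaks are about equal. In such a cell, a drug that abolished both peaks would seem inert, and one that removed just one would seem to improve transmission.

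You need neither to discard data nor to find a new tracer. Plot each cell's histogram before and after infusion, and compute PLV on doubled phases as well as ordinary ones, at this and any other frequency you add. Judge responsiveness by whichever is larger, using 4.2/√N for N spikes. Report the drug's effect on both scores, since their scales differ. With that amendment, go ahead.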